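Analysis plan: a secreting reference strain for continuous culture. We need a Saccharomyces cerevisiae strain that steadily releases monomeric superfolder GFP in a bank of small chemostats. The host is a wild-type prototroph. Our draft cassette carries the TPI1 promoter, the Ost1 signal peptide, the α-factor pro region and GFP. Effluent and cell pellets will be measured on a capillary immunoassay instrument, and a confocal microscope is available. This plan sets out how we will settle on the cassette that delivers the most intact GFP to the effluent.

The primary candidate will be GFP fused directly to Ost1, with the draft as a comparator. The pro region helps this GFP mainly by rescuing entry into the endoplasmic reticulum (ER) behind the posttranslational α-factor signal. Cotranslational Ost1 already secures entry. The hybrid leaves the ER faster, but loses more product to the vacuole through the receptor Vps10, so we expect it to yield less.

1. We will remove the pro region, Kex2 site and spacer, preserving signal peptidase cleavage.
2. We will integrate Ost1 alone, the hybrid and the complete α-factor leader constructs as single copies at one locus. Results differ among labs, and the pro region might help an overloaded ER, so all three will run at our intended expression level.
3. We will quantify GFP in effluent and cells, normalized to biomass at the same dilution rate.
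4. We will check processing by product size, using mass spectrometry where size is ambiguous.
5. We will image cells before adding any element. Cytosolic signal indicates failed translocation, and vacuolar signal, confirmed with FM 4-64, indicates diversion. ER signal alone will not justify a pro region, since a strain with a visible ER pool can still secrete more.
6. If GFP reaches the vacuole and the host may be altered, we will remove Vps10 domain 1 and confirm that carboxypeptidase Y stays intracellular.
7. If that raises secretion F-fold, we will report 1 − 1/F as the approximate share of secretable product previously lost, assuming unchanged synthesis.

We will adopt the cassette giving the most correctly processed GFP. Any change of host or cargo reopens the choice. The hybrid works well for this GFP in Pichia pastoris, and other proteins, even fluorescent ones, need their own three-leader comparison of yield and processing.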